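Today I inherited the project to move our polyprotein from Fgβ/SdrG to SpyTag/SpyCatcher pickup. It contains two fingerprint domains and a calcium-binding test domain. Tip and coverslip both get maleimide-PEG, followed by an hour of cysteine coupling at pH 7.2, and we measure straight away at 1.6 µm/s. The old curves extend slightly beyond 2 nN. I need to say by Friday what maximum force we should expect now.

My forecast is a lower maximum, although I cannot say how much lower. Our short, near-neutral coupling should leave most succinimide rings closed, which is their weaker state. With SdrG, the tip anchors survived many pulls, and that loading probably hydrolyzed the rings and reinforced them. SpyCatcher will drag each tether to failure on its first outing.

I will therefore use the existing cantilevers for a pilot, counting only single tethers that show both fingerprints. For each, I will multiply 1.6 µm/s by the final slope of force against piezo displacement to obtain the loading rate. Then I can compare medians and upper percentiles with old curves at similar rates.

Since the mechanism is an inference, I also want the same construct on anchors pre-hydrolyzed in mildly alkaline buffer. I must treat both sides and verify folding afterward. Higher forces would implicate the closed rings, while unchanged forces would suggest incomplete treatment or another weak connection. Meanwhile, I am keeping the SdrG stocks for anything that needs our full range.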